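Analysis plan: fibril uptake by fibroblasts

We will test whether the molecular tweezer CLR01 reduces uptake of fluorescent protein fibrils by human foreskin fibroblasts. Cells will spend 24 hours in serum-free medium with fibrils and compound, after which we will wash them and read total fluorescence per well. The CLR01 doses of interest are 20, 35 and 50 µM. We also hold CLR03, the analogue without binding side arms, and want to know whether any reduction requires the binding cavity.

CLR03 will not automatically accompany every CLR01 dose. Under these conditions it can reduce viability above 16.7 µM, whereas CLR01 is expected to be tolerated at 50 µM. Cells lost from control wells would lower fluorescence and conceal specific inhibition. The CLR01-to-CLR03 signal ratio is roughly r/v, where r is the fraction of vehicle signal left by CLR01 and v is the fraction of cells left by CLR03.

Because that threshold rests on limited evidence, we will first titrate both compounds at 5, 15, 20, 25, 35 and 50 µM, using the assay's density, medium and duration. Each compound's ceiling will be the highest dose up to which both MTT signal and nuclear count remain at least 90% of vehicle.

The specificity analysis will compare equal concentrations within both ceilings, provisionally 5 and 15 µM, so we will add those CLR01 doses. CLR03 wells should resemble vehicle in cell number and fluorescence.

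Higher CLR01 doses will be compared with vehicle, alongside viability measurements. For effects confined to those doses, we will report cavity dependence as untested.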